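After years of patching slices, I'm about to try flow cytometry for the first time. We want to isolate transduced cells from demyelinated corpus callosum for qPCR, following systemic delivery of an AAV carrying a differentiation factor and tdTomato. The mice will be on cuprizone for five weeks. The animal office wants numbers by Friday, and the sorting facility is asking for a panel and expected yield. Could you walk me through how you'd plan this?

I'd request a pilot plus a provisional main cohort, since yield is your biggest unknown.

1. For Friday, budget ten pilot mice (four per vector and two uninjected gating controls), and eight per group for factor versus tdTomato-only vector, all on cuprizone. With two spares, that's 28. Eight detects about 1.5 standard deviations at 80% power. Request a contingency for pooling pairs, which count as one replicate.

2. Pilot both vectors at the planned dose and timing. Injury and cargo can change which cells express a systemic AAV, though yours may not. Check targeting in sections from two mice per vector, staining for Olig2, GFAP, Iba1, NeuN and CD31. Common systemic capsids transduce oligodendrocyte precursors poorly. Allow three weeks for expression.

3. Propose tdTomato, DAPI for viability, CD45 and CD11b on FITC to exclude myeloid cells, CD31-PE-Cy7 to exclude endothelium, and PDGFRα-APC. Exclusion matters because microglia abound at five weeks, autofluoresce and engulf labeled debris. Bring unstained, single-color and fluorescence-minus-one controls.

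4. Tell the facility to plan for hundreds to a few thousand positive cells per mouse, pending each vector's own pilot sort.

5. Dissect callosum from cold slices, digest in papain for about 30 minutes at 37°C, triturate gently, filter and remove myelin. Check that PDGFRα and CD31 staining survive digestion.

6. Sort through a 100 µm nozzle into lysis buffer, mixing groups each day. Use a low-input RNA kit, DNase and no-RT controls, since vector DNA also amplifies.

Collect all live, nonmyeloid, CD31-negative tdTomato cells, because differentiating cells lose PDGFRα. If the vectors label different lineages, qPCR differences may just reflect that mix. In that case, or if yields are too low, use RNAscope on sections.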